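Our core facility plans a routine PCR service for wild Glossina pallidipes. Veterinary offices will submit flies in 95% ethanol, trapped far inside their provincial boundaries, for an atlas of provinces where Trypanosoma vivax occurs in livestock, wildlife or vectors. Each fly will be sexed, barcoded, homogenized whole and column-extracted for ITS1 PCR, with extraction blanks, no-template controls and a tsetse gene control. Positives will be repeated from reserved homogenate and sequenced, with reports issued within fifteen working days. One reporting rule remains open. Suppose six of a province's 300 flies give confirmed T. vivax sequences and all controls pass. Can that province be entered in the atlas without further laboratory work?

We start with what an entry claims, which is that T. vivax occurs somewhere in the province's livestock, wildlife or vectors. For that to be wrong, the sequences would have to be misidentified, introduced during handling, or acquired in another province.

The obvious weakness of a whole-fly homogenate is that it cannot separate an established mouthpart infection from parasite DNA in a recent blood meal. All six flies might simply have fed on infected animals and be unable to transmit anything. But if we follow that through, those animals were infected livestock or wildlife, and either satisfies the atlas. Dissection would matter for estimating mature infection rates, but it would not change this entry.

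Could the flies have fed elsewhere? Tsetse typically move hundreds of metres to around a kilometre a day, and these were trapped far inside the boundary. A blood meal is digested within days, and although an established infection lasts longer, it is implausible that all six flies carried one deep into an otherwise unaffected province. An infected herd might have been driven in, but the parasite would then still have been present in livestock there.

That leaves identity and contamination. ITS1 band sizes can be misread, but we have sequences. Repeating from reserved homogenate addresses a stray event during extraction or PCR, while clean blanks and no-template controls argue against systematic carryover. The repeat would not expose material passed between flies in a shared ethanol tube, so six positives might overstate the number of carriers. However, that material would still have come from a fly in the same provincial submission. Barcoding limits mix-ups between submissions, and we have no sign of one.

None of these leaves an appreciable risk of a false entry. We can enter the province without further laboratory work, recording it as T. vivax DNA confirmed in six of 300 G. pallidipes.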